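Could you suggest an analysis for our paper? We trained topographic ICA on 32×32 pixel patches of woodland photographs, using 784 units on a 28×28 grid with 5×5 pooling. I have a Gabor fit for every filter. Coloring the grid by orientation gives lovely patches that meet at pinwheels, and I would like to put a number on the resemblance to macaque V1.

First redraw the map with each unit at its fitted center in the image patch. Macaque cortex is smoothly retinotopic, but topographic ICA is only locally so. Separate grid domains can overlap in visual space, so expect a salt-and-pepper mixture.

Drop fits whose mean absolute error exceeds 12.5% of the filter's range. Color the rest cyclically by orientation modulo 180°, unsmoothed, and show the grid only for comparison.

For your number, divide orientation into 4, then 5, then 6 equal ranges. Bin each class's M centers into B equal spatial bins, with B near M. Calculate D = Σ p log(pB) over occupied bins, where p is the bin's fraction of centers. Rank it among 10,000 sets of M uniformly random points in the same region.

A typical D means no detectable domains, and the lowest 5% means unusually even spreading. Both count against macaque-like organization. A high D could just reflect crowded centers, so compare it with orientations shuffled among fixed positions. Confirm that the test detects synthetic domains, and measure pinwheels only if yours survive.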